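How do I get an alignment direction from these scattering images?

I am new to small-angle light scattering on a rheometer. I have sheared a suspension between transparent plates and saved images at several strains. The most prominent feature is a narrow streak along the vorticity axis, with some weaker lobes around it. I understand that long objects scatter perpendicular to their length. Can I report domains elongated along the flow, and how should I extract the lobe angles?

Your camera collects light scattered by everything the beam crosses, including both plates and the optics. These can draw a streak by themselves, even through crossed polarizers, so its direction cannot establish elongation.

Remove the sample and take images with unchanged beam position, polarizers, exposure, and gain. Most importantly, do this at several rotations of the lower plate, and ideally the upper one. Turning a plate puts new glass in the beam, so a streak can vanish at one angle and return at another.

If you find one, clean the optics or choose a clear position and measure again. Mask what persists with fixed sectors sized from the blanks, and count those pixels as missing.

Now plot intensity against azimuth in one fixed ring outside the beam stop. Quote angles only when all lobes are reproducible, opposite peaks are about 180° apart, and modest mask changes leave them in place. Call hidden lobes unresolved.

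A streak that appears in no blank, survives cleaning and reloading, and responds reproducibly to strain can reasonably be called structure and should stay unmasked.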